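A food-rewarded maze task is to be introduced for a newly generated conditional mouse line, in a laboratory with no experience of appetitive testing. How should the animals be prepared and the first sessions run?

Use mild food restriction and unhurried habituation, and pilot the procedure on a few wild-type mice first. Get ethical approval for the restriction, and check that mutants eat, move and maintain weight normally.

Use adults of at least ten weeks, with littermate controls, tested blind. Handle them daily for a week and average three days of free-feeding weights. Then bring each to 85 to 90% of its own baseline over a week, starting with 2 to 3 g of chow daily and free water. Weigh daily and scatter the ration so nobody monopolizes it. Feed extra below 85%, and restore food and seek veterinary advice at 80%, or for hunching or lethargy.

Offer the reward in the home cage for three days, since mice distrust new foods. Sucrose pellets of 14 or 20 mg are convenient, while condensed milk diluted 1:1 tempts reluctant eaters.

Let cagemates explore the baited maze for ten minutes, then give individual sessions for two or three days, gradually confining rewards to the wells. Once they eat within a minute, begin five to ten trials daily at a fixed hour, cleaning between mice and feeding afterward.

A mouse that won't eat usually needs more habituation and dimmer light. Set participation criteria beforehand, and record eating latency to help separate motivation from learning.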